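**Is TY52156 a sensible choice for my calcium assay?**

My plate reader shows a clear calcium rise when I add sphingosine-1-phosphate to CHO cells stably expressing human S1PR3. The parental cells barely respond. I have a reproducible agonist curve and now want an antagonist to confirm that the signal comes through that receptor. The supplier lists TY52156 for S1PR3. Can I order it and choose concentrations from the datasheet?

**Best answer:** Yes. Those labels become unreliable when you carry them from mammals into a system such as zebrafish embryos, where TY52156 at 100 µM in the water appears to act on S1pr1. There, you would first test which fish receptors' overexpression phenotypes it rescues.

Your receptor is human and sits in cultured cells, which is the setting the datasheet describes. Preincubate with a dilution series around the listed potency, stimulate with a submaximal S1P concentration, and include your usual vehicle and parental controls. Concentration-dependent inhibition supports signaling through S1PR3.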